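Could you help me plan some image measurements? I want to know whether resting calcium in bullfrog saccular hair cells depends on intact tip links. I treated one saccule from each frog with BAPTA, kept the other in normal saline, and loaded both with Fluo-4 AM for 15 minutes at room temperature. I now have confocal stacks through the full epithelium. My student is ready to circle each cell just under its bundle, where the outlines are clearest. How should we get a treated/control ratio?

Have your student measure the lower half of each cell instead. The region under the cuticular plate is crowded with mitochondria and vesicles that appear to trap Fluo-4, even with brief, cool loading. It stays bright after tip links break, so those circles could hide a real decrease.

1. Reslice the stacks along each cell's long axis and check that the somata are not saturated.
2. Plot intensity from bundle to base in several cells from both groups, noting where the bright puncta end.
3. Draw a box from halfway down the soma to just inside the basal pole. If puncta reach further, lower the top edge by the same rule in both groups.
4. Omit very bright, extruding cells and those with splayed bundles. Dimness alone is no reason to exclude a cell.
5. Divide each box's mean intensity by the control mean from the same frog, and score bundles separately.

In chick cells, breaking tip links roughly halves basal fluorescence. Frog cells may differ, so let your own profiles set the boundary, and report the result as an uncalibrated fluorescence ratio.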